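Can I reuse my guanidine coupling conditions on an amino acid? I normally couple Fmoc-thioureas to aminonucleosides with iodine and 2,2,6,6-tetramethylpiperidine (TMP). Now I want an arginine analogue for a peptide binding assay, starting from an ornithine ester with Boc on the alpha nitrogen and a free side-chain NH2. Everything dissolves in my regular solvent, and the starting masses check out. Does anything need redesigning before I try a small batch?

Best answer: You can keep your conditions. TMP causes trouble when a secondary amine, such as a morpholino NH, has to compete with it for the carbodiimide. That is when you would switch to excess N-ethylmorpholine. Ornithine's side chain is a primary amine, so you have no such reason to change bases. Use your normal amounts of iodine and TMP in dry solvent, stir until the thiourea is used up, and isolate as before. Confirm coupling by finding the neutral mass of thiourea plus ornithine derivative minus 33.99 Da.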